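Yeast with chitin in their walls grow poorly on the dye calcofluor. On rich medium, though, a moderate dose misses mutants whose chitin is only partly restored. Buffered synthetic medium exposes them, possibly because cells make more chitin there.

Neuroscientists meet something similar when using a dilute genetic switch to light up scattered mouse neurons. A dilution suited to the hippocampus leaves cerebellar Purkinje cells dark, probably because they need more copies. In both cases, a real but weaker response passes for none.

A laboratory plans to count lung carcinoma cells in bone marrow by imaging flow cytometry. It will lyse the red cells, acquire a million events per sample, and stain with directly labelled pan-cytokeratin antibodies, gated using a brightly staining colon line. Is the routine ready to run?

This routine also borrows its standard from an easy target, so fainter ones risk merging with the negatives. Lung cells with scant cytokeratin could go uncounted, and involved marrow be called clean.

In blood, pooled direct conjugates can overlook nine tenths of such cells, however many isoforms they recognise. Marrow on a cytometer needs its own check. Unlike the neuronal switch, the established fix here is a change of method: unlabelled mouse IgG1 primaries, then a bright IgG1-specific secondary, with an IgG2a CD45 antibody to keep leukocytes distinct. Before starting, spike a dim line into tumour-free marrow, compare both stains, and set gates against unspiked and no-primary controls.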